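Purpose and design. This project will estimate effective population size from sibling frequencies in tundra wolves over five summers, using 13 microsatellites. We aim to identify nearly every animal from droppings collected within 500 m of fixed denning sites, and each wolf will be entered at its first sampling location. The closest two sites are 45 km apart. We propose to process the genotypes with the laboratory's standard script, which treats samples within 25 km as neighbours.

Choice of distance. The script removes close kin among neighbouring samples, because oversampled families bias effective size (Ne) downward. Its distance matters when widening it brings additional relatives into reach. In densely sampled wolves with adjoining territories, moving from 10 to 25 km removes more animals and lowers estimated Ne by roughly 40%, so removal is normally confined to about one home range.

In this design, two samples from the same site are at most 1 km apart, and two from different sites are at least 44 km apart. No pair falls between 10 and 25 km. Both settings therefore flag exactly the same pairs, and neither the identity nor the number of retained wolves depends on which is used. The standard setting already confines removal to a single denning site.

Procedure.

1. We will combine repeat detections into one genotype per wolf and attach its first sampling location. The five summers will form a single cohort.

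2. We will simulate families from the observed allele frequencies and select a relatedness cutoff for first-degree kin, beginning with 0.45.

3. We will calculate relatedness and distance for every pair. The script will flag those above the cutoff and within 25 km.

4. We will remove one member of a flagged pair at a time until none remain. Relatives entered at different sites will not be flagged against each other.

5. We will analyse the retained genotypes in COLONY, using full likelihood and monogamy.

6. We will report Ne with its confidence interval, the cutoff, the distance and the numbers of wolves before and after removal.

Decision. The analysis will use the standard script unchanged at 25 km, and its result will be the project's estimate for the five-year period.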